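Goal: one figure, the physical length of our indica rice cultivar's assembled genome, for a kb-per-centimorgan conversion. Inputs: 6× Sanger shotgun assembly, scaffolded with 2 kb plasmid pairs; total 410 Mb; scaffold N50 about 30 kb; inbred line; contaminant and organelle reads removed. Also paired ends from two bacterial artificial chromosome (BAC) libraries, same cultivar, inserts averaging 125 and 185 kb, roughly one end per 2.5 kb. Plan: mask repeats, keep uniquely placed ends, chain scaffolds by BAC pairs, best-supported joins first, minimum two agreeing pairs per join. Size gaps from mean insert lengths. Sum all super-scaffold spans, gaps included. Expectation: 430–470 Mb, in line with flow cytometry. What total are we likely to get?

Your 410 Mb is already close to the flow cytometry value, so the total depends on what the new gaps add. Inbreeding makes duplicated haplotypes unlikely, contaminants are gone, and masking plus two agreeing pairs should suppress false joins. Scatter in insert length should largely average out.

However, flow cytometry counts each base once, whereas summed spans do so only if the gaps contain nothing counted elsewhere. Your inserts are four to six times the scaffold N50. Two adjacent 30 kb scaffolds cannot be linked by a 125 kb clone, so pairs will usually connect scaffolds with others lying between them. The join and its gap can both be correct while the skipped scaffolds are counted again, either alone or in a second chain interleaved with the first.

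Could dense links pull those scaffolds in? A 30 kb scaffold carries about twelve ends, six pointing each way, before masking losses. Divided between two libraries and several partners, these support some joins, but small scaffolds will often lack two agreeing pairs. Taking the best-supported joins first favours large partners over immediate neighbours, and nothing in your plan fills gaps afterwards.

Half your assembly lies in scaffolds of at least 30 kb, probably around 4,000 of them. Just 2,000 joins with gaps of 80–100 kb would add 160–200 Mb, whereas your expectation allows only 20–60 Mb. I would therefore expect roughly 600 Mb or more, possibly much more, with kb per centimorgan inflated in proportion.

Do not use the summed spans. Use the BAC distances to position scaffolds on shared coordinates, merging interleaved chains and nesting scaffolds within gaps, then count each interval once. Keep unplaced scaffolds out of that sum, since many will belong in gaps already counted.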